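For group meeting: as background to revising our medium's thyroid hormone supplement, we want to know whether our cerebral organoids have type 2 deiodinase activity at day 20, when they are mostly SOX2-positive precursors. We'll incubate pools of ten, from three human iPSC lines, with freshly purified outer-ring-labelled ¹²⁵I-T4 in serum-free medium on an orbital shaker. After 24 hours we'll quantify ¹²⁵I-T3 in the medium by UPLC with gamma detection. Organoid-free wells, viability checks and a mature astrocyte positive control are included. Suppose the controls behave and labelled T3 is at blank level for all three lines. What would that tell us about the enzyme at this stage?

We would be measuring T3 that was made, survived and reached the medium, so we should ask where that chain could break. Bad tracer or failed detection would also have silenced the astrocytes, and the viability checks exclude dying tissue. Poor access is possible, but day 20 organoids are small, shaken and given a whole day, without serum proteins holding back the T4. Restricted uptake seems likelier to shrink a signal than erase it.

Could the medium suppress the enzyme? T4 accelerates the turnover of type 2 deiodinase, and unlabelled hormone would compete with our tracer. But tracer alone contributes very little T4, and conversion by astrocytes in the same medium would argue against wholesale suppression.

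What we cannot dismiss is type 3 deiodinase, which is characteristically high in immature neural tissue. It removes an inner-ring iodine, turning T4 into reverse T3 and any newly made T3 into 3,3′-T2. Our precursors could therefore have working type 2 enzyme while both its substrate and its product are being consumed. Mature astrocytes generally favour activation, so their success says little about whether T3 survives in an organoid. Agreement across three lines doesn't help either, because all share the same developmental stage. This matters for the supplement, since tissue that cannot activate T4 and tissue that rapidly destroys T3 could need quite different dosing.

We would read the blank as no detectable net T3 release, leaving type 2 activity unresolved. We are confident of that limit, although masking is only a substantial risk. Before saying more, we should quantify reverse T3, T2, iodide and remaining T4 in the same UPLC runs, since the outer-ring label makes them all visible. Because T2 can arise by either route, we should also assay sonicates of parallel organoids for iodide release from low nanomolar labelled T4, with dithiothreitol, propylthiouracil to block type 1, and excess unlabelled T3 to saturate type 3.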